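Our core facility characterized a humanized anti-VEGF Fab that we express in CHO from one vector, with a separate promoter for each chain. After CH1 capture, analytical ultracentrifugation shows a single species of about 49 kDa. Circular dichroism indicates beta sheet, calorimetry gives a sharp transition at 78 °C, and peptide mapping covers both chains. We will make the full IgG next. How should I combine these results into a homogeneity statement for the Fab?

At present, you can write that the material is consistent with Fab, Fd homodimer or a mixture, adding that some light chain was detected.

Fd is the VH-CH1 chain. Unpaired CH1 is usually kept inside the cell by BiP, yet some humanized heavy chains are exported efficiently as stable, disulfide-bonded pairs. Sharing a vector with the light chain does not guarantee correct pairing. An Fd pair has CH1 domains, immunoglobulin folds and Fab-like mass and stability, so your instruments could easily pass it as Fab, as would SEC-MALS or a gel. Peptide coverage shows that both chains exist without showing that every molecule has one of each.

Here is how to settle it.

1. Most importantly, submit undigested, non-reduced protein for LC-MS. Work out the expected Fd–light, Fd–Fd and light–light masses beforehand, deducting 2 Da per disulfide and accounting for modifications. Ask the facility to look for every one.
2. Express the heavy chain by itself and use your usual purification. A susceptible sequence gives abundant, clean dimer, which makes a useful standard. This tests the sequence's tendency and does not measure your existing batch.
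3. Quantify using resolved, reduced chains with calibrated detector responses. With R as moles of Fd per mole of light chain, the dimer fraction equals (R−1)/(R+1), assuming nothing but Fab and Fd dimer is present. A positive VEGF assay is no substitute, since the Fab in a mixture still binds.
4. If there is dimer, co-transfect additional light-chain plasmid. Capture on a light-chain resin should also help, although that remedy is inferred rather than demonstrated. Changing interface residues in heavy-chain CDR2 or CDR3 can cut dimer severalfold or more.
5. Repeat intact mass and antigen binding after whichever change you make.

Check the IgG separately, because the proportion may differ between formats. There, non-reduced capillary SDS will distinguish a heavy-chain homodimer near 100 kDa from IgG at 150 kDa.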